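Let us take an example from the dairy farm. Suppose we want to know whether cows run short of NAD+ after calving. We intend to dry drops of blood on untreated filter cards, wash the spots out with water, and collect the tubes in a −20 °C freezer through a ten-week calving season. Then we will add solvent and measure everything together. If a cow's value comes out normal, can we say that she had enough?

You may want to say yes, reasoning that storage only takes material away. But with human blood on such cards, NAD+ measured in the frozen water eluate climbs over a couple of months, ending between about one and a half and almost three times where it began. If cattle blood does likewise, a depleted cow could pass as healthy.

So we move the solvent forward. Two volumes of acetonitrile per volume of eluate, giving 67%, stop the rise in human samples, provided they go in before freezing. On thawing day it is too late. Human eluates from DMPK-B cards also escape the rise.

Whether these remedies carry over to cows is something we check. Elute spots from a few animals, measure one portion at once, and freeze the rest with and without acetonitrile for ten weeks. Require 85–115% of the first reading. Measure fresh blood too, since cards under-read even without storage.

For this herd, we pilot acetonitrile before calving begins, and use it all season if it passes.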